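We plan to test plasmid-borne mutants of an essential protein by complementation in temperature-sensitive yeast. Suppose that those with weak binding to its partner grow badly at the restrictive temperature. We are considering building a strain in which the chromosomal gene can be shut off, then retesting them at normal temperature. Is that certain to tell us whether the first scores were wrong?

No. You would be changing host and temperature together, and shutting off a gene may leave some protein behind.

The retest is still worthwhile, because a temperature-sensitive host alone can make a weak binder seem less functional than it is. Competition from the inactivated protein is one possible reason, and heat sensitivity of the mutant is another. Support comes from sparse work on eRF3 in budding yeast, and findings vary among labs, so your protein needs its own check. If it assembles with itself, the resident copy can also conceal defects, so retest mutants that pass as well.

Build the strain and show by blot that the resident protein disappears under assay conditions. Compare both hosts at the restrictive temperature, including wild type, empty vector and a partly defective mutant that binds normally. Grow the shutoff strain at normal temperature alongside them.

If only cooling helps, call the mutant heat-sensitive. Otherwise, keep the first score when the hosts agree at matched temperature, and replace it with the shutoff score when they disagree.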